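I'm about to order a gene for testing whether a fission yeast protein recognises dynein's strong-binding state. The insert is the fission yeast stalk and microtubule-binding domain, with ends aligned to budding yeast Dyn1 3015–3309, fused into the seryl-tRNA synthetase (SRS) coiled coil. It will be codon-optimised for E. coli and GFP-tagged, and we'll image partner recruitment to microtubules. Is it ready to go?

Rare codons are the usual concern with a new species, and your optimisation deals with those.

What I'd question is borrowing endpoints that fall inside a coiled coil. A rigid scaffold holds the two helices wherever the junction puts them, and if their alignment controls the domain beyond, copying someone's boundaries can copy a functional state too.

Your template, 3015–3309, behaves as the weak 89:82 register, although it has also been labelled 85:82. It binds microtubules about ninefold more weakly than a stalkless graft and can partly conceal a partner interaction. I can only suspect the same in fission yeast, but if it carries over, you could dismiss a real partner.

In budding yeast, strong binding comes from joining Dyn1 3097–3220 directly to SRS's helices, or from 3019–3309 with a K3077C/A3250C disulfide under non-reducing conditions. Order the equivalent of the graft alongside your design, with 23 residues of SRS's outgoing helix before the domain, 29 of its return helix after it, and no linkers. If your partner may touch the stalk, model the cross-linked version too.

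Titrate each against excess microtubules before adding any partner. If the budding yeast pattern holds, your counterpart of 3097–3220 should bind clearly more tightly than your counterpart of 3015–3309, which then becomes the weak comparison.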